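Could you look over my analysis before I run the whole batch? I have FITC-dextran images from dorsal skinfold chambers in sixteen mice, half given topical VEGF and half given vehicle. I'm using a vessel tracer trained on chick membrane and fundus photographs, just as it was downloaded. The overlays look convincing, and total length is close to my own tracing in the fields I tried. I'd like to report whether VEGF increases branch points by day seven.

Check your widest vessels before running anything else. This kind of model can draw one thick venule as a network and mark a single fork repeatedly. Those errors add little length, so counts can reach about ten times a manual count despite your reassuring checks.

1. Decide whether capillaries count, and use one rater throughout.
2. From both groups, select regions with the thickest vessels, plus a fine-vessel region. Mark junctions with the overlay hidden.
3. Reveal the overlay and zoom along each thick vessel. Any loop, parallel track or cross-link inside the lumen is false.
4. Tally false internal junctions, duplicate markers, traced artifacts and missed branches separately.
5. Divide automated by manual counts for identical regions, and compare that ratio between groups.

The last step matters because VEGF can widen vessels, which the software could report as extra branching. If false junctions are common or differ between groups, count by hand, allowing roughly twelve minutes per image, or retrain. The tenfold figure rests on limited evidence, so never use it as a correction factor.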